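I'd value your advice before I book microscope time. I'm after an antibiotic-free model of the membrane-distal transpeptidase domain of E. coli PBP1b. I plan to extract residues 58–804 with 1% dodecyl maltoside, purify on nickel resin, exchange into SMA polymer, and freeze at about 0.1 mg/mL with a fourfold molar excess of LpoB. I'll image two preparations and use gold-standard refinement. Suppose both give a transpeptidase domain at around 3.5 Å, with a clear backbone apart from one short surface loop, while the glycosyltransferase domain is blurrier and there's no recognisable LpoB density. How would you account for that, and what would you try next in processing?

I'd read that as a well-ordered transpeptidase domain you can model, with a flexible loop, a glycosyltransferase domain that moves relative to it, and LpoB that is either mobile or absent from many particles. Alignment favours the rigid part and smears the rest, and at low micromolar concentrations LpoB could dissociate during freezing. Could SMA be distorting your domain? It surrounds the transmembrane helix and nearby lipid, far from this independently folded region, so I doubt it.

Next I'd refine locally on the transpeptidase and UB2H domains, then classify without alignment, masking the LpoB site on UB2H and the glycosyltransferase domain separately. Leave the loop unbuilt. I'd book the time.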